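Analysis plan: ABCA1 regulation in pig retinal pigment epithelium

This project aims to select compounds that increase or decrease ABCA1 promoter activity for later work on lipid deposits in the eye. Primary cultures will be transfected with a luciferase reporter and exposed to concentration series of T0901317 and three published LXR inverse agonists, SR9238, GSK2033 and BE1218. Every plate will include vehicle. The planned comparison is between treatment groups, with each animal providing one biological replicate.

Group membership will be fixed from pilot curves in these cultures. Literature class and chemical similarity are insufficient, because BE1218 can be a partial ABCA1 activator in astrocytoma cells while its analogues SR9238 and GSK2033 are suppressors. This pattern is tentative and cannot be assumed for retina.

Responses will equal 100 × (compound − vehicle)/(T0901317 maximum − vehicle), with negatives retained. At the intended concentration, positive ligands will be designated inducers and negative ligands suppressors. Those indistinguishable from vehicle will remain unclassified. SRC1 coactivator recruitment to LXRβ will serve as secondary evidence.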